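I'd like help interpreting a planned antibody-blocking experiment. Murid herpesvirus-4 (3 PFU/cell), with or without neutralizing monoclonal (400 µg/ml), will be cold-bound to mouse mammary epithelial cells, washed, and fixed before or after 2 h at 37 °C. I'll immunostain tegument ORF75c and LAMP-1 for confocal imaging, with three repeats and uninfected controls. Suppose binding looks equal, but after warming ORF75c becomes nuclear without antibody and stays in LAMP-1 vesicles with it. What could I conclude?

The obvious reading is that the antibody lets virions attach and be endocytosed, but stops them escaping into the cytoplasm. ORF75c lies inside the envelope, so its arrival in the nucleus reports membrane fusion, while retention in LAMP-1 vesicles points to particles stranded in late endosomes or lysosomes.

Staining also detects noninfectious particles, which probably outnumber your plaque-forming units, so could you just be watching defective virus? That would undo the reading if the imaged particles were mostly incapable of entry, or if one arm received more defective ones. However, both arms get the same stock and bind equally, and without antibody the ORF75c does reach the nucleus. The particles supplying your signal can therefore deliver tegument, whether or not each would go on to form a plaque. Defects they share cannot explain retention that appears only with antibody.

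The straightforward reading holds. At this concentration, the antibody blocks entry after binding and uptake, at or before membrane fusion, leaving virions and their tegument trapped in LAMP-1 compartments.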